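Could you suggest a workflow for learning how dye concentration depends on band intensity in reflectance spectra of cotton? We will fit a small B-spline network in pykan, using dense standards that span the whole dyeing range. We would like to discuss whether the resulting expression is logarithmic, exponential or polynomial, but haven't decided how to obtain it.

Sparse coverage often hides a curve's shape, but your standards take care of that.

I would look harder at interpreting the winner of an automatic contest. If several candidates fit about equally well, arithmetic noise may decide which one is reported.

Symbolic conversion holds that contest on every edge, and probably amplifies rounding as it selects and fits functions. You could build an optical explanation around a logarithm that the next run replaces.

Neither a fixed seed nor a network score stable to six decimals secures the equation, whose accuracy can range from excellent to useless. Use about ten seeds, and run at least three about six times each, including the worst and the one you intend to present. Restart the process for some repeats, confirm that the networks agree, and store every expression.

Next, measure validation accuracy and fidelity, the R² of each expression against its network's output. Count fidelity under roughly 0.5 as failure, although that tentative limit catches only disasters. Interpret a functional form only if it recurs among accurate, faithful equations both within and across seeds.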